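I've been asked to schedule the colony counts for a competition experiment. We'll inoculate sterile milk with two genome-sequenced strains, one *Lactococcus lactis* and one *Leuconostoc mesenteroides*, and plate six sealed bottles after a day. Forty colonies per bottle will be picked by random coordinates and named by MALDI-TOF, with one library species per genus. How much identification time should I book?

Favouring large colonies would skew the proportions, but random picking takes care of that.

The thin library gives me more pause, because a signature can also fit relatives that nobody entered. A *Streptobacillus* with about 89% genome identity to *S. moniliformis* can score 2.0 as that species and pass both diagnostic PCRs while distant relatives fail, leaving only the genus established. Reports are mixed, so anyone naming unknown isolates should check by sequencing.

That error needs an unlisted close relative in the sample, though. My bottles start sterile and receive two known strains from different genera, both listed. There is no sister species to misname. I'll book instrument time for 240 colonies plus the usual controls, accept scores of 2.0 or more, and calculate the proportions directly.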